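How far off is "uninduced"? I read that Pax8rtTA;TetOCre mice should rearrange a chosen gene only when given doxycycline, yet their thymic epithelium does so untreated. The change is permanent, so a growth-promoting mutation can turn leak into fatal overgrowth.

Likewise, Pichia yeast strongly secreting a methanol-inducible protein can stain a membrane fully without methanol, probably because modest output accumulates until the stain saturates. Both systems collect what a supposedly silent process makes.

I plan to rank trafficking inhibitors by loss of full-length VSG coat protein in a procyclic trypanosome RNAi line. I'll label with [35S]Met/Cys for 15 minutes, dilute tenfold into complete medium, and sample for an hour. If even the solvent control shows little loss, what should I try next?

I too am counting on something stopping, and any remainder would pile up in my readout. Dilution doesn't always end labeling. Some such lines continue for up to 30 minutes, possibly from an internal pool of labeled aminoacyl-tRNA. Fresh signal would replace departing VSG, making my control look inhibited.

So next I'll chase with and without cycloheximide, which blocks translation, trying 10–100 µg/mL final, already in the warm diluent. I'll sample at 0, 5, 10, 20 and 30 minutes and sum full-length and released VSG. Unless dilution alone keeps that total flat, every inhibitor test gets the lowest dose that does.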